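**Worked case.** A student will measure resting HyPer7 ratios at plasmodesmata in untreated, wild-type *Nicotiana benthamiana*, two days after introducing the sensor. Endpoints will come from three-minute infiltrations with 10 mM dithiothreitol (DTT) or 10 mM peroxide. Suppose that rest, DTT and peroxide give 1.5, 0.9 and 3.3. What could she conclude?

**Solution.** The answer rests on reference readings, and a reference that misbehaves carries its error into the result. Calcium ratios from the dye Fura-2, for example, drift when its two signals fade unequally.

The corresponding danger with HyPer7 is that DTT can oxidise it, probably through induced peroxide, lifting the floor and understating oxidation. This occurs in leaves with altered redox balance, such as those depleted of salicylic acid or given extra peroxidase. Hers are neither. At wild-type plasmodesmata, DTT lowers the ratio as far as the peroxide-removing enzyme ascorbate peroxidase does, and her supposed 40% fall is typical.

Ordinary calibration therefore applies. She calculates 100 × (1.5 − 0.9)/(3.3 − 0.9) = 25. This is an operational index, not a peroxide concentration, and she should report that the resting sensor sits a quarter of the way between its endpoints.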